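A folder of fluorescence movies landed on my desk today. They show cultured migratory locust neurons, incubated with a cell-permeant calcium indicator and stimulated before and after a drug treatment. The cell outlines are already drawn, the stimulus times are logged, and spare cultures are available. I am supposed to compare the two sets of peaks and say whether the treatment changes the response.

A quick before-and-after ratio could credit the drug with inhibition that really comes from dye loss. Locust neurons in culture rapidly trap and extrude several common AM indicators, and the treated response always comes later. Flattening the baseline would not bring that signal back.

Loss rates are not established, so I need a direct test. After looking through the movies for patchiness and fading, I will load spare cultures the original way and apply the ionophore calcimycin (5 µM), early in some and late in others. A poorer late response would implicate retention, since receptors are bypassed.

In parallel I will test Cal-520 AM, washing for 10 minutes in L15 with 10 mM HEPES (pH 7.3) and loading at 8 µM in that medium for 90 minutes at 30 °C. If the original dye holds up and untreated cells respond repeatably, I can analyze the folder. Otherwise, I will validate Cal-520 and repeat the experiment, scaling each response to a final calcimycin peak.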